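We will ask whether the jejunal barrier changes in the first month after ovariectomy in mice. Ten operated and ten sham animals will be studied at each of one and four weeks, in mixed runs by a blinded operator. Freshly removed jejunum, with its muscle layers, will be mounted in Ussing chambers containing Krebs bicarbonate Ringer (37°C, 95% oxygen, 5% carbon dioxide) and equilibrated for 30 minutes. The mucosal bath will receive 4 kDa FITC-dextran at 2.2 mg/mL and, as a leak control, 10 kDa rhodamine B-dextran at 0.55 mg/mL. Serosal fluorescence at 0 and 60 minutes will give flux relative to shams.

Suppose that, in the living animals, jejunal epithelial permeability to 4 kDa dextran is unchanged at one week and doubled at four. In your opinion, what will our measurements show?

If I imagine getting the wrong answer despite a clean leak control, I look first at the tissue's time in the chamber. Excised jejunum has no blood supply, retained muscle slows oxygen delivery, and villus tips gradually shed cells. The 10 kDa dextran would expose tears or serious breakdown, but mild deterioration might add 4 kDa flux to both groups and dilute their difference.

How much would that take? Added flux equal to the true sham flux would turn a doubling into a 1.5-fold rise, and it would need to be several times larger to hide the effect. That seems unlikely here. Mouse jejunum is thin and is routinely mounted unstripped, and 90 minutes falls within its usual working life of roughly two hours or more in oxygenated Ringer with the usual glucose. Mixed runs also spread any decline across both groups.

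I therefore expect 4 kDa flux close to sham levels at one week and clearly raised at four weeks, approaching twofold, perhaps a little less because of background leak. Rhodamine-dextran flux should stay low in intact preparations. A modest rise at four weeks could be part of the real barrier change, so I would reserve exclusion for gross leaks.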